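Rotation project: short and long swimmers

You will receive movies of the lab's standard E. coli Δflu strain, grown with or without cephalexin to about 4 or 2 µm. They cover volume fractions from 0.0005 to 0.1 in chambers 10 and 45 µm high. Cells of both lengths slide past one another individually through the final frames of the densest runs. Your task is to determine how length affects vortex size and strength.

Cephalexin can confound length with stickiness when cells express Antigen 43. This strain lacks the gene and stays dispersed under the most crowded conditions, so compare the movies directly.

1. Pair recordings by chamber height and locally measured volume fraction. Matching cell counts would give the long cells about twice the occupied volume.
2. Extract velocity fields with the same settings throughout, so that processing does not create a difference.
3. Fourier transform each field and compute E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where A is the field's area. Dividing by mean squared velocity separates flow structure from overall speed.
4. Locate the high-density peak q* and report π/q* as vortex size, because the peak marks the dominant scale of the flow.
5. Subtract the dilute E(q*) to obtain the collective amplitude. This removes the contribution of independent swimmers.
6. Plot amplitude against volume fraction separately for each height, because tight confinement can erase a difference between lengths.
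7. Report the differences as effects of length. Weaker or unchanged motion in the longer cells is a reasonable outcome and does not call for a repeat.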